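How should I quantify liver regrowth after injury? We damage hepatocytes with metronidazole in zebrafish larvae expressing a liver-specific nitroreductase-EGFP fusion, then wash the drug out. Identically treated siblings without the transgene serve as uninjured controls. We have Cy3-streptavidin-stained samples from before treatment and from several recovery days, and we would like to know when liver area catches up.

Streptavidin staining depends on the biotin that hepatocytes contain, so recovering liver might stay dark while controls stain normally. That would make regrowth look late. I cannot say whether your model does this, so look for EGFP-positive tissue lacking Cy3. If you find it, measure injured fish by EGFP and controls by Cy3. First trace pretreatment transgenics independently with each label, requiring area ratios near one across sizes and a narrow confidence interval. Confirm some recovering livers in sections, since immature cells may lack EGFP too.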